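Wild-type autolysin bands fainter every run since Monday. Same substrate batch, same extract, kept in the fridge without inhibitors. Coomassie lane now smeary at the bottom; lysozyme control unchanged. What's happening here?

Your autolysin is most likely being degraded by proteases in the extract. Fading activity and a new low molecular weight smear fit proteolysis in the fridge, while the steady lysozyme control suggests that the substrate and renaturation are fine. Microbial growth could be contributing, particularly if the tube has turned cloudy.

Make a fresh extract, since inhibitors will not restore what has been lost. Work on ice and add an EDTA-free protease inhibitor cocktail plus 1 mM fresh PMSF. Leave EDTA out unless you know the autolysin tolerates it, as many need metal ions. Snap-freeze single-use aliquots with 10% glycerol and keep them at −80°C. For zymograms alone, put some straight into SDS sample buffer, heat as usual and freeze that.

To confirm, run old and fresh extracts side by side at equal loading, on both the zymogram and a Coomassie gel. Strong bands and no smear in the fresh lane would settle it. If fresh extract also fades quickly despite inhibitors, extract the cell pellet directly into hot SDS sample buffer on the day of the run.

Avoid comparing band intensities across this week's gels, and repeat any mutant comparisons with extracts made together. Treat any new, smaller clearing bands cautiously, because autolysin fragments often remain active.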